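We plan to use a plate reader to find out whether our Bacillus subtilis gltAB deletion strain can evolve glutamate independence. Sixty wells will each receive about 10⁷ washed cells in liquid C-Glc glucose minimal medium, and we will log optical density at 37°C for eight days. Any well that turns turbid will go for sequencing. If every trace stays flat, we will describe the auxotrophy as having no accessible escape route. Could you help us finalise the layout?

Change the medium first. Fill most of the wells with C-Glc brought to 134 mM ammonium sulphate and 74 mM urea.

On agar with the usual 25 mM ammonium sulphate, 10⁷ cells of this mutant give no suppressors in eight days. They do give them with about fivefold more ammonium, and give the most when urea is present too. The mutants assimilate ammonium through aspartase, so sixty flat traces in your recipe could hide a readily accessible route. Since the effect is established on plates, treat these amounts as a starting point for liquid culture and include an agar check.

1. Assign 48 wells to the enriched medium and 12 to your original recipe, with additional uninoculated blanks.
2. Limit evaporation while allowing gas exchange, and record for all eight days.
3. Spread 10⁷ cells from the same suspension on agar with the enriched formula. Expect the first colonies by day three at 37°C.
4. Streak turbid wells and colonies on enriched agar without glutamate.

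Sequence whatever regrows, and count the auxotrophy as escapable if either format delivers a stable mutant.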